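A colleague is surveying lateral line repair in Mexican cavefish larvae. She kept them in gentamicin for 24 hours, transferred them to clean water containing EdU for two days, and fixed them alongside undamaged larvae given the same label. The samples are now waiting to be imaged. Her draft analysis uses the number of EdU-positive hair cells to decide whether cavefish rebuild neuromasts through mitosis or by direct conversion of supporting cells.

Unlabeled hair cells in these samples would not establish direct conversion. Their precursors could have replicated DNA during the day in gentamicin, before any label was available. She should repeat the experiment with EdU present throughout that exposure, follow with 48 hours in plain water, and compare labeled hair cells against EdU-only controls. The zebrafish concentration, 500 µM, is a starting point. Because the concern rests on sparse zebrafish evidence and cavefish timing may differ, she should try pulses during treatment, after it and spanning both before choosing a mechanism.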